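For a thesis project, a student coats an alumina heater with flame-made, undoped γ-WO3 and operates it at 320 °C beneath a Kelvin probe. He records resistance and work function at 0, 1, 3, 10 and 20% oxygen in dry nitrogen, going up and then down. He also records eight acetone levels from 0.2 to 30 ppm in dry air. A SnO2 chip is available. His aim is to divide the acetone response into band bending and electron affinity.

**Question 1. What must he establish before using the oxygen data as a reference?**

He must establish that they behave as band bending alone would predict. Work function also includes electron affinity and the bulk Fermi position, and on this oxide even dry oxygen can give a non-monotonic relation between R and φ. Molecular adsorption that changes surface dipoles is a possible cause, although evidence is limited.

He should first verify the apparatus with the SnO2 chip, which should behave classically. Next he plots the WO3 film's R and φ separately against oxygen concentration. Both must rise and retrace their paths, and ln R must be linear in φ. If any condition fails, he reports the series without a fit. A forced line would assign acetone an affinity change whose size, and even sign, depended on the chosen points. Any other phase or composition needs a fresh test.

**Question 2. If the oxygen data fail, how can he learn about transduction?**

He uses the acetone series, which was taken at constant oxygen and can still be log-linear. He fits it by itself to

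ln(R/R_air) = Δφ/(mkT),

with Δφ measured from clean air. Here kT is 51 meV, so a resistance decade corresponds to about 118 × m meV. A straight line with m near one is consistent with depletion-controlled transport. A value far below one suggests that band bending is insufficient. Before invoking subsurface states or affinity, he should check the probe's noise floor and seek spectroscopic support.

**Question 3. May he then quote a single affinity change?**

He may do so only with an independently validated slope and an unchanged bulk, using

Δχ = Δφ − m_ref·kT·ln(R/R_air).

Otherwise he gives a range over plausible slopes. Acetone's own slope cannot serve as m_ref, because it already contains any proportional dipole contribution. Nor is assuming one safe: if the true value were 1.25, he would infer a false affinity decrease of about 30 meV per decade of resistance drop.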